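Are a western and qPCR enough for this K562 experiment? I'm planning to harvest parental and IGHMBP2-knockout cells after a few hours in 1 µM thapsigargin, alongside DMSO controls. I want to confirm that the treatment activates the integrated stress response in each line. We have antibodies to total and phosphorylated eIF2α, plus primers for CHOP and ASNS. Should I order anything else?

What you have is enough. Those markers fall short when someone asks whether IGHMBP2 loss by itself produces mild, ongoing signaling. In untreated knockout K562 cells, measures of ATF4 translation edge upward without a detectable increase in phospho-eIF2α or target transcripts. That question calls for a two-color ATF4 flow reporter with inhibitor and rescue controls.

You, however, are confirming the effect of a few hours of thapsigargin. That is a strong, acute stress, which the conventional markers detect well.

Split each line into drug and vehicle cultures at matched density. Lyse on ice with phosphatase inhibitors, and express phospho-eIF2α relative to total eIF2α. An additional harvest at about an hour is useful, because phosphorylation comes before transcript accumulation and can decline through feedback. Normalize CHOP and ASNS to reference genes that are stable under treatment, and compare each line with its own DMSO control across independent repeats.

Go ahead with your existing reagents, and take increased phosphorylation together with induced transcripts as your confirmation.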